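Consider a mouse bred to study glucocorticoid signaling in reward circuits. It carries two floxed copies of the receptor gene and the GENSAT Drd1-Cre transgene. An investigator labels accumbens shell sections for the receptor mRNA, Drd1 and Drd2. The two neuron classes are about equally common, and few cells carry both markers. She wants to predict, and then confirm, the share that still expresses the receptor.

One half may be a large overestimate. Despite little adult marker overlap, this driver can abolish a floxed transcript in most shell D2 neurons as well as D1 neurons. How widely this applies is unknown, so each allele needs measuring. Cre-negative tissue defines normal expression, while germline-null tissue defines background, which can reach about one cell in five even with a deletion-directed probe. Both are processed with the conditional tissue and used to set thresholds for blind scoring. Each class's retention, calculated from positive fractions, is (conditional − null) / (Cre-negative − null). A spared class scores close to one.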